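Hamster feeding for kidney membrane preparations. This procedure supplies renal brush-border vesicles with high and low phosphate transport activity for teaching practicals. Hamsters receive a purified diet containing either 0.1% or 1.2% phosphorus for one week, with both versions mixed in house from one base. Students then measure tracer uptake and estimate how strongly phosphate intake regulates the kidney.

1. Supplement each kilogram with 41.3 g K2HPO4 and 17.7 g NaH2PO4, because dihydrogen salt alone adds acidity that a sodium chloride control misses.
2. Adjust both foods to pH 7.2 in identically made slurries, since the base also affects pH.
3. Balance sodium and potassium, because the blend adds both.
4. Include a dihydrogen-only group before attributing any surprising increase to phosphate. In rat intestine, such increases may disappear with pH matching, but the evidence is mixed and may not apply to hamster kidney, so check locally.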